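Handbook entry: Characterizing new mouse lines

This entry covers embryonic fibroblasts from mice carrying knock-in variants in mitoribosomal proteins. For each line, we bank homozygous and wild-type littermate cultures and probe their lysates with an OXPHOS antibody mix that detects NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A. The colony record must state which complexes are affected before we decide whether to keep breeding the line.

1. Blot COX4 too, because MT-CO2 can remain normal despite complex IV deficiency. Evidence comes from few human cases, so compare both markers in each line.
2. Give COX4 its own membrane, since it migrates near NDUFB8. Never normalize to it, because it may fall.
3. Assay respiratory chain enzymes. Complex IV activity below the reference range establishes deficiency, whatever the bands show.
4. Record complex IV as unaffected only when activity and several subunits are normal. With only normal MT-CO2, enter "undetermined", or we could discard a valid model of combined deficiency.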